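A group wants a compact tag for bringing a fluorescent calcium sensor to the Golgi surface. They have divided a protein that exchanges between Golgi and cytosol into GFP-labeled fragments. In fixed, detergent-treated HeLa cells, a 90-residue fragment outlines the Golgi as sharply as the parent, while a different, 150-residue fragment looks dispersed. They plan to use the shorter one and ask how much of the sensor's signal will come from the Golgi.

The sensor will work in living cells, so we need to know how a fixed image relates to the living distribution.

Let B be the Golgi-bound fluorescence and C the cytosolic fluorescence. The desired share is f = B / (B + C).

Suppose processing preserves a fraction b of the bound pool and a fraction c of the soluble pool. The fixed share is then bB / (bB + cC).

As c approaches zero, this approaches one for any surviving bound pool. A fragment that has lost most of its targeting can therefore resemble its parent. If b approaches zero instead, a good tag looks dispersed. Both fractions can vary by construct, so the dispersed fragment validates nothing, and even the ranking may be wrong.

Fixed images alone supply neither b nor c. In living cells both equal one, which leads to this procedure:

1. Express the parent, each fragment and free GFP at comparable levels, near that of the endogenous protein.
2. Label the Golgi with 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
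3. Image live by confocal microscopy at 37°C, recording faint cytosol without saturating the Golgi.
4. Threshold the marker at its mean plus five standard deviations, and outline cells at the GFP channel's mean. Inspect the masks and settle on one rule.
5. Subtract background and compute 100 × summed GFP in the Golgi mask / summed cellular GFP for 20–30 cells per construct across transfections.
6. Choose a fragment by comparison with the parent and with free GFP, which shows the contribution of overlapping cytosol. Repeat the measurement on the finished sensor.

Even the parent's share may be too small for a useful tag. The algebra shows only what can happen, and experimental evidence is mixed, so the group should also image each fragment before and after processing.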